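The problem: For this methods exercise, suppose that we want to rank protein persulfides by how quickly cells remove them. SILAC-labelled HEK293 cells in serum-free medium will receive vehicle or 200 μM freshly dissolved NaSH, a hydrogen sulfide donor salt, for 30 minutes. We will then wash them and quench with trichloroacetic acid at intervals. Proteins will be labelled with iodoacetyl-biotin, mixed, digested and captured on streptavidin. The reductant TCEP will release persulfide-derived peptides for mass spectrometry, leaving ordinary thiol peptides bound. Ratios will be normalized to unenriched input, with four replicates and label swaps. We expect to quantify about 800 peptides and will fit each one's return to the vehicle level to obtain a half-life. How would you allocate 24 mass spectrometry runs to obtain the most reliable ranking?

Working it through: Each half-life will come from a treated-to-vehicle ratio falling towards one, so let's ask what makes that ratio start above one. The peptide has to be released by TCEP, its signal has to come substantially from persulfide, and NaSH has to have raised that persulfide well beyond the noise.

Could changing protein abundance fool us? The input correction handles that, and the swaps handle label bias. Acid quenching should limit chemistry after harvest. Release is less specific, because a peptide joined by an ordinary disulfide to a biotinylated partner will also come off with TCEP. Those peptides and basal persulfides could give us 800 well-measured ratios even if the treatment did nothing.

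So how much will it do? Sulfide cannot directly persulfidate a reduced thiol, since an oxidation is needed. It must meet a sulfenic acid or disulfide, or first be oxidized itself, and most cytosolic cysteines are reduced. As a matter of known reagent chemistry, much of NaSH's apparent activity comes from polysulfide contaminants, which fresh preparation limits. Meanwhile, hydrogen sulfide escapes from the dish. Mitochondrial oxidation could supply enough reactive sulfur, but I think there is a substantial risk that most sites barely rise. Results with sulfide salts differ between labs, and some see clear increases in total persulfidation.

Suppose a ratio starts at 1.2 with an error of 0.15. After one half-life it is 1.1, and the entire change is smaller than the error. No spacing of time points rescues that ranking. With four replicates and matched inputs, we could also spend all 24 runs on just three times before finding out.

I would therefore spend eight runs on the starting amplitude, sampled immediately after washing. Compare NaSH with vehicle, and a polysulfide such as sodium tetrasulfide with vehicle, each as a label-swapped pair with enriched and input runs. Polysulfide modifies reduced thiols directly, so I expect it to win.

Hold the other sixteen until a donor reproducibly raises a useful set of sites about twofold. Then run two swapped replicates with inputs at roughly 0, 10, 30 and 90 minutes, and rank only those responders, in broad speed classes.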